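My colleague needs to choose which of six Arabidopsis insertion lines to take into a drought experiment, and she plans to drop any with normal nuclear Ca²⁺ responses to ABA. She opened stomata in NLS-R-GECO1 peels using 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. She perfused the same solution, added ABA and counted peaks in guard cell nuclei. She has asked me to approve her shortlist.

These counts cannot yet justify dropping a line. The 20 µM CaCl₂ in her perfusate can itself make nuclei fluctuate, despite the potassium, so a poor ABA responder could look normal.

She should open stomata as before, then repeat the five-minute baseline and 45-minute ABA treatment with the CaCl₂ left out. Support for this comes from a single laboratory, so she should first run full-length vehicle controls in both solutions. Once nuclei stay flat without calcium and wild type still responds to ABA, she can rebuild the shortlist from new recordings.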